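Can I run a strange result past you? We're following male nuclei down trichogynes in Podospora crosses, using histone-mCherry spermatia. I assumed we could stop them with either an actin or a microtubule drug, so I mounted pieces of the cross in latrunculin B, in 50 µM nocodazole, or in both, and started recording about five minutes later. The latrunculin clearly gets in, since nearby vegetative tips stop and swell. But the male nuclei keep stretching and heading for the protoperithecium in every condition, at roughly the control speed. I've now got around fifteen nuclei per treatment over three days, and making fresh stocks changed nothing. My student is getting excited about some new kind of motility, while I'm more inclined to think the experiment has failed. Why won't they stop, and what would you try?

My best bet is that the microtubules are still there. 50 µM nocodazole is a yeast dose, and clearing Podospora's bundles within minutes can take several times more. Your swollen tips validate only the latrunculin, so the double treatment may really be an actin treatment alone.

I'd try 350 µM, alone and with latrunculin, beside matched DMSO. Add 10.5 µl of a 10 mg/ml stock per ml of medium (about 1.1% DMSO) just before mounting, and check for crystals. The dose needed may differ between labs, so the deciding check is to image microtubules in the trichogyne itself, using a GFP-tubulin female if available or immunofluorescence otherwise. Titrate from your current 50 µM up to 350 µM and use the lowest dose that clears bundles. If nuclei stop, check recovery after washout, since high doses could be toxic. Benomyl or carbendazim, starting around 10 µg/ml, is a fallback.

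If bundles persist, five minutes may be too short, particularly for trichogynes buried in agar. Use thin pieces and treat for 30 to 60 minutes, adding drug after spermatial fusion so you don't simply block entry. Failing that, chill on ice in drug, then rewarm with drug present to prevent regrowth. These nuclei probably don't need actin, but vegetative tips don't prove that trichogyne actin is gone, so check with Lifeact if you can.

Finally, cytoplasmic flow could be carrying the nuclei. Watch vacuoles and female nuclei in the same trichogyne. If everything travels together, suspect flow, whereas male nuclei overtaking their neighbors suggests active transport.

If they keep moving with both polymers demonstrably gone and no flow, your student has something worth pursuing. Until then, I'd call it inconclusive.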